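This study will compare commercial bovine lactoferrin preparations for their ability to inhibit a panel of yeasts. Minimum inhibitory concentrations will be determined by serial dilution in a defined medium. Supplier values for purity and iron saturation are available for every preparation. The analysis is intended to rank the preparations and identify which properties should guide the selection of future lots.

Fragment content, assessed by overloaded SDS-PAGE and MALDI-TOF, will guide predictions. Binding capacity alone is inadequate because intact lactoferrin can remain some 16-fold weaker than fragment-rich material despite holding less iron.

Every preparation will be assayed untreated, depleted and loaded. Contrasts between depleted preparations will estimate source effects, and contrasts within preparations will estimate iron effects. Twofold differences will count as inconclusive.

Dialysis-resistant activity that iron abolishes will not be taken to exclude fragments. Because their role rests on limited correlations, we will also test size fractions.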